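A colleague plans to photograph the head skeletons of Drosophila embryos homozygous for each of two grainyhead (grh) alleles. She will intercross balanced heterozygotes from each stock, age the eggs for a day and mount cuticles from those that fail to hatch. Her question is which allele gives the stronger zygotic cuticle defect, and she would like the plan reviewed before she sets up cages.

The plan is sound. Trouble with grh arises when the maternal supply must be removed: the common 2R FRT ovoD chromosome kills flies carrying it over a grh allele, so germline clones have to be made over FRT GFP and their embryos picked by hand. Her question concerns only zygotic function, which calls for neither clones nor ovoD. Her heterozygous mothers are viable, and a quarter of their fertilized eggs will be grh homozygotes. She should set up both intercrosses and prepare the cuticles as proposed.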